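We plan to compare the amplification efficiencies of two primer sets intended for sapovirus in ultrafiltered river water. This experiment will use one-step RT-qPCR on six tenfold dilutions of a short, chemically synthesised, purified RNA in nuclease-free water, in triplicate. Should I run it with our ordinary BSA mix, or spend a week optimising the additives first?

Many would worry about leftover DNA template flattering the results, but chemically synthesised RNA has no such template.

Your mention of ultrafiltration suggests another hazard, since concentrating a target also gathers substances that can hamper its detection. Enzymes that detect a diatom sugar polymer can fail in concentrated medium, possibly because other polymers inhibit them. In river extracts, humic matter can depress RT-qPCR despite column cleanup and BSA. There, T4 gene 32 protein at 25 ng/µL may recover several cycles, a benefit that varies among laboratories and needs confirming with spikes.

All of that requires something from the river to enter the tube. Your template is pure RNA in pure water, so there is no humic inhibition to relieve. Use the ordinary mix, run both dilution series on one plate, and compare efficiencies from their slopes.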